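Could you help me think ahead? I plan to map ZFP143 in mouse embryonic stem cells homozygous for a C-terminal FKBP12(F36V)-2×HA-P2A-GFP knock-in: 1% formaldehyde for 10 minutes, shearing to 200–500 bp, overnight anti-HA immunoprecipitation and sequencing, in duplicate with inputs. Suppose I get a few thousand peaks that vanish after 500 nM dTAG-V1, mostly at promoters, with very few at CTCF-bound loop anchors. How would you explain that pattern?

That pattern would mean ZFP143 is mainly a promoter-binding transcription factor in these cells, with little presence at CTCF loop anchors.

Its zinc fingers recognise the SBS motif, which lies near many transcription start sites, so expect that motif under your peak summits. Loss of the peaks after dTAG-V1 shows that they depend on the tagged protein, excluding nonspecific pull-down of open chromatin.

Could the tag have redirected binding? It sits at the C-terminus, away from the central DNA-binding fingers, and expression comes from the native locus. It might modestly alter occupancy, but selectively erasing anchor binding while preserving thousands of promoter sites is unlikely. The few anchor peaks probably reflect anchors near promoters.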